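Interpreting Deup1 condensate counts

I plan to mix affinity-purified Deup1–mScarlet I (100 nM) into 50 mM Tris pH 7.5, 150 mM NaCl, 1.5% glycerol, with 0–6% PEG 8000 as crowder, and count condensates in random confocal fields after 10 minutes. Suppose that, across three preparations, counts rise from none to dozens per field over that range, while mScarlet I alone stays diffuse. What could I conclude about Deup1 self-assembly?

My first question is whether PEG is acting through excluded volume or through its own chemistry. It can interact weakly with proteins and alter their hydration, so it isn't perfectly inert. To overturn a self-assembly reading, though, it would have to form the bodies itself or drive clustering regardless of the protein attached to the tag. At 6% or less in this modest salt, PEG 8000 does not separate into its own phase, and mScarlet I stays diffuse. Deup1 is also a coiled-coil scaffold, present at only 100 nM, so enhancement of its own multivalent contacts is the likeliest explanation. PEG chemistry could shift the threshold, but is unlikely to account for the whole effect. Ficoll or dextran would test whether it extends to other crowders.

I also wonder whether I could be counting aggregates carried over from purification. Those should already appear without PEG, so their absence there argues against much carryover. Counts cannot, however, tell me whether the newly formed bodies are liquid, gel-like or solid.

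I would conclude that purified Deup1–mScarlet I self-assembles into condensates at 100 nM in a PEG-dependent manner, and that Deup1 confers this behaviour, since the tag alone does not. That supports an intrinsic tendency to self-associate under these crowded conditions. Claiming liquid phase separation would require evidence such as fusion, photobleaching recovery and reversal on dilution, while assembly in cells remains a separate question.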